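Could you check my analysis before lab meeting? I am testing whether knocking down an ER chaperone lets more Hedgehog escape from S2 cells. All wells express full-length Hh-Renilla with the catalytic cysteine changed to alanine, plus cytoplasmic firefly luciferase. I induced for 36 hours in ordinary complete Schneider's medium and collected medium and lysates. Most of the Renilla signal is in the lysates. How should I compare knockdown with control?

The usual measure is medium activity divided by lysate activity, which can mislead when cells have too little cholesterol to cleave overexpressed Hedgehog. Your catalytic mutant cannot cleave at any cholesterol dose, however, so supplementation should matter little and a mostly cellular signal is expected.

Go ahead with your current data. Subtract blanks, scale for sample volumes, and calculate that ratio for each well. Compare knockdown with control across independent transfections, checking firefly activity for cell damage that could mimic escape. Report the outcome as a change in precursor release.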